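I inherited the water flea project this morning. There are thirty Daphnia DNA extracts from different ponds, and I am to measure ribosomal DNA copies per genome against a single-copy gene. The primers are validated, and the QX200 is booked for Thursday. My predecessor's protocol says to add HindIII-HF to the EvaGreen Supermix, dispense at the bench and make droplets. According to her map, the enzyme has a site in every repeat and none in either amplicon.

The map tells me where the enzyme can cut, but I need to know whether it does so before droplets form. HindIII-HF may do very little in this mix at room temperature. Joined repeats would then count as one, and my most sheared extracts could seem to have the most copies.

I will spend tomorrow on a gel. Two 22 µL reactions will each get 1× supermix, 5.5 U of enzyme and about 140 ng of DNA. One stays on the bench for 15 minutes while the other sits at 37 °C. Beside them I will load untreated DNA and a digest in the enzyme's own buffer. The evidence behind my worry is narrow, so my own lanes should decide.

I expect only the warm tube to match the control smear. If so, I will add that incubation before droplet generation. If neither matches, I will digest separately and dilute in.

A smear could still hide joined repeats, so Thursday's first plate will compare counts against a predigested aliquot and check that warmed blanks gain no positives.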